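When an outcome has several requirements, evidence that one is met will tend to overstate how often all are met.

A working nerve needs both branches and synapses. In ageing fruit flies with mutations that impair flight, branches often persist or extend while synaptic proteins disappear. A membrane stain therefore gives a deteriorating nerve a healthy appearance.

A drug meant to kill liver flukes must do more than halt them. Immobilised juveniles can retain intact membranes and active enzymes for days, so a movement assay records kills that have not occurred. The two mechanisms differ, but the gap in inference is shared.

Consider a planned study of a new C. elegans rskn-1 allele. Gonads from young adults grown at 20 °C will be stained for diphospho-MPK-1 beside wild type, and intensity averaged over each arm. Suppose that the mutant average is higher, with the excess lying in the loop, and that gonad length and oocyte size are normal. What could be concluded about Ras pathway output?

Only one requirement for output would have been demonstrated. The kinase must be phosphorylated, but must also act in the right cells and through functioning targets. Its staining is comparable to branch length or immobility, and relying on it could wrongly classify the allele as a pathway gain of function. Unlike a fluke's death, moreover, a shift in output may stay hidden until a second mutation exposes it.

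The result would establish extra loop phosphorylation and no more. The known rskn-1 deletion shares that pattern, yet suppresses activated Ras and enhances weak mpk-1. Ras-driven small oocytes are associated with premature activation in early pachytene. Replace the average with regional scores, and avoid treating lip-1 as a benchmark, since its direction is disputed. Cross the allele into both backgrounds at 20 and 25 °C. If it enlarges oocytes in each, conclude that it lowers this output.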